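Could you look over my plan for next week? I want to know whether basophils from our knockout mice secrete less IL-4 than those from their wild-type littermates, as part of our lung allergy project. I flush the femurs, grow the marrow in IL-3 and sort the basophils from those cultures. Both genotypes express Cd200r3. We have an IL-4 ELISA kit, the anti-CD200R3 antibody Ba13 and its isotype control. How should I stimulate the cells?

Most people would reach for Ba13, and here you should too. The trouble arises in unsorted mouse lung digests, where 1 µg/mL can leave IL-4, oncostatin M and LIF at baseline. There you would use anti-FcεRIα (MAR-1, 1 µg/mL) and collect at 3 hours, before LIF fades, although laboratories' results vary. Your cells come from marrow cultures, where Ba13 is an established stimulus. Plate equal numbers, give each genotype Ba13, isotype and unstimulated wells, and confirm that wild-type IL-4 rises above isotype. Then compare the genotypes as planned.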